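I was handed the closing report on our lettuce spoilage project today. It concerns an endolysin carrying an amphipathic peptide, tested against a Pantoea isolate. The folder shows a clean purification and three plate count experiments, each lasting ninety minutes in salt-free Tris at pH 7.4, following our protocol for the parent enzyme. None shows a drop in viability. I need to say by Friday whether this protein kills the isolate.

I must first vary buffer and pH together: 20 mM Tris and HEPES, each at 7.4 and 8.0, checked at assay temperature. Those three negatives all tested one condition, and a fusion needn't share its parent's preferences. Changing buffer alone, or making Tris slightly more alkaline, could uncover several logs of killing, possibly only after hours. I'll plate neutralized samples at 0, 1, 3, 6 and 12 hours, then compute log10(control CFU/treated CFU) wherever the matching enzyme-free control stays viable. If everything remains negative, I'll write "no detectable killing" and list the conditions.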